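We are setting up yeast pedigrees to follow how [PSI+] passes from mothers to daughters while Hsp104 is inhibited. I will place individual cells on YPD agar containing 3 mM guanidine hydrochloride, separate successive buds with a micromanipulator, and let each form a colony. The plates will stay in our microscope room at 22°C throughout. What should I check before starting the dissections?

Most people would test the agar with a streak, but streaks can grow where sparse cells fail. Although benign at 30°C, 3 mM guanidine can block wild-type colony formation at 22°C, so lost lineages wouldn't demonstrate a need for Hsp104.

Work at 30°C if possible. Otherwise, position single cells, including wild type, on 0, 0.5, 1, 2 and 3 mM in that room. Keep the strongest dose at which they reliably become colonies. Its effectiveness is uncertain, so first confirm curing by replating passaged and untreated cells without drug.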